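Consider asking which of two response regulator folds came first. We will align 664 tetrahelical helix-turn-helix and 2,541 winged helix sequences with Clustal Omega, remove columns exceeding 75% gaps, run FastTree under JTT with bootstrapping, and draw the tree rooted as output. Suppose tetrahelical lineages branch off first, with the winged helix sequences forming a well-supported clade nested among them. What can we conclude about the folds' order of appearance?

JTT is a time-reversible model, so a tree has the same likelihood wherever its root is placed. FastTree therefore infers an unrooted tree, and the root in its output is arbitrary. High bootstrap support backs the split between winged helix and tetrahelical sequences, but gives that split no direction. Rerooting within the winged helix sequences would make the tetrahelical group look nested and derived, with exactly the same fit.

We therefore cannot conclude which fold came first. That requires independent evidence for the root, such as a credible outgroup or an ancient duplication, ideally checked against a nonreversible model and the folds' taxonomic distributions.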